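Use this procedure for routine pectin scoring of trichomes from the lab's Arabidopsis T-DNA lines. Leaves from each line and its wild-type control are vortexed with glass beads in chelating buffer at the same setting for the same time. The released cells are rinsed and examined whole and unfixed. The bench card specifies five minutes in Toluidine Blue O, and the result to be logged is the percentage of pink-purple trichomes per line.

1. Check the release method, since it sets the staining time. Gently stirred trichomes stay mostly pale for the first few minutes and need about an hour, probably because they remain intact. All samples here are vortexed, and such cells take up dye promptly, so follow the bench card as written.
2. Mix 20 µL of suspension with 20 µL of 0.02% (w/v) aqueous dye, so that every line receives a final concentration of 0.01%.
3. Stain for five minutes at room temperature. Most control trichomes should be pink-purple by then, and there is no need for a longer incubation.
4. Mount in water and score whole cells by brightfield as pink-purple, blue-green, mixed or faint/unstained. Uniform and speckled pink-purple both indicate acidic pectin. Pass over adhering clumps, which are likely to be leaf debris.
5. Divide the pink-purple count by the total number examined and multiply by 100, so that unstained cells are represented. Log this percentage beside the wild-type value and compare them in the usual way.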